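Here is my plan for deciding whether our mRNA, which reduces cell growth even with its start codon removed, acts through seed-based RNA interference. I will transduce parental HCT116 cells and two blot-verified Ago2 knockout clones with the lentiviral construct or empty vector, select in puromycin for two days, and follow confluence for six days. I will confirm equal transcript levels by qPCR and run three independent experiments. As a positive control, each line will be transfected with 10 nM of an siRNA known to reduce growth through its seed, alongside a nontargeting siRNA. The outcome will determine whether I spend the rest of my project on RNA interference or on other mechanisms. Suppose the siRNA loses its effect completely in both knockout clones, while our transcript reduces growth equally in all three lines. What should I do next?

Two verified clones make a clonal accident unlikely, and equal transcript levels rule out extra expression compensating for a weakened pathway. The siRNA's complete loss of activity also argues against enough residual Ago2 to matter. Puromycin deserves a thought, since a construct with a lower titre leaves fewer survivors, which could look like slower growth in every line. Your confluence curves should help there, because a lower starting density is distinguishable from a sustained fall in growth rate. Provided the rate falls, you would have good evidence that the effect does not require Ago2.

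Does that make it independent of seeds? Ago2 is the main slicing Argonaute, but seed-based repression does not need slicing. Ago1 and Ago3 also carry small RNAs and recruit the TNRC6 proteins that repress their targets, and both remain in your knockouts, along with any Ago4.

Your positive control seems to close that gap, but it shows only that one synthetic duplex, at one dose, depends on Ago2. A perfectly paired siRNA can rely on Ago2 to cut and discard its passenger strand, even when its eventual targets are recognized through the seed. It is also delivered once and diluted as cells divide. Fragments of your mRNA would be produced continuously, with different structures and sequences, and might load well into the remaining Argonautes. Labs have reported conflicting results on whether expressed guides keep working without Ago2 when an siRNA fails, but if yours do, you would see exactly this result while the transcript was acting entirely through seeds, and you would spend the rest of your project looking in the wrong place.

The result lowers the odds of RNA interference, but I would not trust it with a decision that large. Next, repeat the comparison in cells lacking Ago1, Ago2 and Ago3 together. Confirm with a reporter for an endogenous microRNA that seed repression is gone, and replate equal viable numbers after selection, comparing each line with its own empty-vector control. If the growth effect disappears, stay with RNA interference. If it persists undiminished, you can turn to other mechanisms with reasonable confidence.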